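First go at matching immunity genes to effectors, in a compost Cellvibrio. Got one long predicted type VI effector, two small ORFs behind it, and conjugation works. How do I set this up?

I would delete the effector and both ORFs together, then add each ORF back to see which protects against the parent. Make the deletion by conjugating in a sacB suicide vector with roughly 800 bp flanks. Avoid deleting the ORFs alone, since losing immunity may be lethal.

Give that strain a broad-host-range plasmid carrying the first ORF, the second, both or neither, keeping any signal peptides and supplying good ribosome binding sites. Wash the cultures, adjust to an OD600 of 1, and mix parent and recipient at 5:1. Spot 10 µl on dry, nonselective agar at your usual growth temperature, then count recipients on selective plates at zero, four and 24 hours. Use three biological replicates and include the triple deletion as a control attacker.

Check first that the empty-vector recipient is killed. An ORF that restores survival is an immunity gene. If either works, they are redundant, and if only the pair works, they act together or block separate toxic domains. A spare ORF often protects against another strain's toxin.

If nothing dies, check for Hcp secretion, as the system may be silent on your medium. A delivered toxin domain can also spare its own species even without immunity, hiding both that domain and its immunity gene. So if there is still no killing, or an ORF seems spare, inspect both ends of the effector and express each candidate domain in E. coli from an arabinose promoter, with and without each ORF on a compatible plasmid. Clone with 0.2% glucose to repress it, and add an export signal if the predicted target is periplasmic. If this reveals a missed toxin, repeat the competitions with E. coli recipients, using an attacker stripped of its other antibacterial effectors so they cannot mask the result.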